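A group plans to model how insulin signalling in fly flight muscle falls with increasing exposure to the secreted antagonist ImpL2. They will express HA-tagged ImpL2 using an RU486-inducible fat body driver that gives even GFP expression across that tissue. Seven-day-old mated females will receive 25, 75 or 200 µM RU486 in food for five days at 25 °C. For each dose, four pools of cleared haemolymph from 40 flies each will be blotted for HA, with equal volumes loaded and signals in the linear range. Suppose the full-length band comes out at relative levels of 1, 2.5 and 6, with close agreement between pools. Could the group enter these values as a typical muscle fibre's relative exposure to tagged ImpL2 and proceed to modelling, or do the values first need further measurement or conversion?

You have measured the protein in the fluid that bathes the muscle, so any nonlinearity in feeding, induction or secretion is already included in 1, 2.5 and 6. Equal volumes make those relative concentrations, and scoring the full-length band excludes tagged fragments. What remains is whether a fibre sees something disproportionate to the bulk haemolymph.

Could delivery be too slow? ImpL2 is roughly 30 kDa, and flight muscle has a permeable basement membrane with no seal like the brain's. Assuming a path of 100 µm and a hindered diffusion coefficient of 10 µm² per second, equilibration takes on the order of ten to twenty minutes, against five days of induction. Transport would have to be hundreds of times slower to compete. Even expression across the fat body, together with circulation, also argues against local sources dominating a typical fibre's supply.

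That estimate leaves out binding and uptake on the way. A constant fractional loss cancels in your ratios. To distort them, a sink would have to remove much of the protein within those minutes and also saturate within your sixfold range. That is possible, but nothing here points to it, and any saturable clearance from the circulation is already reflected in the blot.

Pooling hides differences between flies, but you want a typical exposure, and four concordant pools of 40 support that well. Endogenous ImpL2 and binding to insulin-like peptides could shape the signalling response, yet neither changes the relative amount of tagged protein you measured. Converting to molarity would multiply all three values by one constant, which a fitted sensitivity parameter would absorb.

I am fairly confident that no further measurement or conversion is needed. Enter 1, 2.5 and 6 as relative exposure to tagged ImpL2 at day five and proceed to modelling.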